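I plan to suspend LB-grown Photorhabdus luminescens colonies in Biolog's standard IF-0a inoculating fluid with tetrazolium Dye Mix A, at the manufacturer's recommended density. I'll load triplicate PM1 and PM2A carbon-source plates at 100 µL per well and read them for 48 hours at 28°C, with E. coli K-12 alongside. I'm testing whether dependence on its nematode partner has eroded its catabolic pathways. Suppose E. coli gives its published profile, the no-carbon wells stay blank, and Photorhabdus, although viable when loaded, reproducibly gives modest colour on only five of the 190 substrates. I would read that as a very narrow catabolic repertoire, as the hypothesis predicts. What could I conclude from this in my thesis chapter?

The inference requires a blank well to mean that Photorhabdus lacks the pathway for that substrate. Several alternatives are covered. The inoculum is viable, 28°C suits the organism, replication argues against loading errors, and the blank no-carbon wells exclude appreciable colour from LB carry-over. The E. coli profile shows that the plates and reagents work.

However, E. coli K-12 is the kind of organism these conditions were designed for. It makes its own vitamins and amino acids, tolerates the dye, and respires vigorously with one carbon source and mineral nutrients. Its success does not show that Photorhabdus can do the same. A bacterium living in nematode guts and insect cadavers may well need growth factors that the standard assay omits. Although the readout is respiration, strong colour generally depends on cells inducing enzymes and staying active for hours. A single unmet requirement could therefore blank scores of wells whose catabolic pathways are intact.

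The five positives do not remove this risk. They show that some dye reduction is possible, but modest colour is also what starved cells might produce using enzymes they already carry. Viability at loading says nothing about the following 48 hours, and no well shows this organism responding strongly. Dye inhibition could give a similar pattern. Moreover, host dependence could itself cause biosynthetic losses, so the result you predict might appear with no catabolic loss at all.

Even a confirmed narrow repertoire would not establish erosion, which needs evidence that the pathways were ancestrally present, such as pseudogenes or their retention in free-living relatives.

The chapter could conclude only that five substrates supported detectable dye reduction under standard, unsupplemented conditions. A useful retest must also ask whether the inoculating fluid suits this organism. It is common to every well, so any harm it does would be mistaken for a property of the bacterium. Varying nutrients within that fluid could not expose such harm. The base itself has to be varied.

Logic identifies that gap but cannot say whether IF-0a is harmful. The answer is an empirical one: experimental results indicate that it interferes with Photorhabdus growth and respiration, and that the cells need an organic nitrogen source. How strongly it inhibits, and how widely across strains, remains poorly documented.

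I would therefore screen the 190 substrates in ammonium-free M9 salts containing Dye Mix A and 0.05% w/v Casamino Acids. To confirm the choice, first run M9 and IF-0a side by side with matched inoculum, dye and Casamino Acids, each with and without 20 mM mannose. Stronger mannose-dependent colour in M9 would show that the original conditions understated what the cells can do, while the sugar-free wells would measure background from the supplement. Any claim about catabolic breadth should wait for the new plates.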